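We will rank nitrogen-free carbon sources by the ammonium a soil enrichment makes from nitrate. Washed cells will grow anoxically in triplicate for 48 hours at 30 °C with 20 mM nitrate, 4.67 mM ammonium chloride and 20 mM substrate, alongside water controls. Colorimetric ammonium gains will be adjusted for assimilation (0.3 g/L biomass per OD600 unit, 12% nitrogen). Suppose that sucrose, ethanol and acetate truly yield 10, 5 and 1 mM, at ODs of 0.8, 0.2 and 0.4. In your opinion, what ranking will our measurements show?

Let's follow the nitrogen. We start with 20 mM nitrate and 4.67 mM ammonium, and since the cells are washed and the substrates contain no nitrogen, there is little else coming in. Nitrate that stops at nitrite or leaves as gas never becomes ammonium, so it is already excluded from our true yields. Once ammonium is made, it can stay dissolved, enter cells or escape as ammonia.

Cells are the main diversion, so we should ask whether our assumed correction could set the ranking. At 0.3 g/L and 12% nitrogen, one OD unit holds 36 mg/L nitrogen, or about 2.6 mM. That gives roughly 2.1 mM assimilated for sucrose, 0.5 for ethanol and 1.0 for acetate. Our dissolved gains would then be about 7.9, 4.5 and zero, so the order is already right before we correct anything.

Now suppose the cells really hold half or twice the nitrogen we assume. Our corrected values would be roughly 8 to 11 mM for sucrose, 4.5 to 5.3 for ethanol and 0 to 1.5 for acetate. Those ranges don't overlap. Sucrose cells would need more than three times the assumed nitrogen per OD unit to fall behind ethanol, which is implausible.

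Could we lose enough elsewhere? Near neutral pH, only about 1% is free ammonia, and closed anoxic cultures will lose little of it. Without oxygen we have no ordinary nitrification, and anammox organisms grow too slowly to be a likely sink over 48 hours. We would need to lose several millimolar selectively to swap any pair.

So we should see sucrose first, ethanol second and acetate third, at about 10, 5 and 1 mM after adjustment. Acetate's small yield will come almost entirely from the correction, making its exact value uncertain, but its last place is secure.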